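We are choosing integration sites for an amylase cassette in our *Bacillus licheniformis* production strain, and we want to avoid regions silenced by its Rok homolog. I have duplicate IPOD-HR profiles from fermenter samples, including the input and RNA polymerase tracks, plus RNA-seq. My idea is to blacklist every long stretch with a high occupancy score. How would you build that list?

Your blacklist needs the long troughs too. IPOD reports recovery at a phenol-chloroform interphase, and some protein-bound DNA is depleted there. Rok domains score negative in *Bacillus subtilis*, so excluding only high scores could leave Rok territory marked as safe.

Smooth the robust z-scores at 256 bp and 512 bp. Start a domain wherever the coarser track's median over at least 1,024 bp exceeds the finer track's 90th percentile. Grow it while that holds, without crossing zero. Then multiply the scores by −1, recalculate the cutoff, and make a second, separate list.

Accept a trough only if IPOD is already depleted relative to input before polymerase subtraction. Otherwise you may blacklist highly transcribed regions that the correction pushed down. For both lists, demand low expression, agreement between duplicates, and adequate uniquely mapped input.

The sign in your species still needs establishing. Inspect any known silenced islands, and compare each list's AT content and mobile elements with randomly placed intervals of equal lengths. Avoid both classes for now, and attribute either to Rok only with binding or deletion evidence.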